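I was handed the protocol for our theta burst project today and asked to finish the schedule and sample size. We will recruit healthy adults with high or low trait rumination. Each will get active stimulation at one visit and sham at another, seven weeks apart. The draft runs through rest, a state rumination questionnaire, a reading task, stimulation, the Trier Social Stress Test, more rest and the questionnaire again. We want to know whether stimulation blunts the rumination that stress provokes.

My first instinct is to counterbalance, trust the long gap and assume a somewhat smaller second response. But there may be almost nothing to blunt. Among high ruminators, reliable increases over the opening baseline can go from roughly four in ten to a few percent, and counterbalancing cannot bring them back. Heart rate and negative affect may rise anyway, so they won't warn me.

Our schedule also leaves a blind spot. Perhaps a third of high ruminators could finish visit two reliably below baseline, and I couldn't tell whether they had already dropped during reading and stimulation. Here is what I need to do.

1. I'll propose parallel groups with one exposure each. If the crossover must stay, I'll prespecify a first-visit comparison between groups and calculate its power.

2. I'll add a rumination rating immediately before the stressor. The opening rating stays, because it follows rest as the final one does, and I'll match those two rests.

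3. I'll simulate second visits with about 2–5% reliable increases over the opening baseline, allowing zero to roughly 12%, and include zero and negative mean changes.

4. For each visit and trait group, I'll compute reliable change against both baselines as (post − pre) / (SD × √(2 × (1 − r))). SD is the baseline standard deviation, r is the questionnaire's reliability, and the denominator stays fixed across visits. I'll separately count increases above 1.96, decreases below −1.96 and unchanged cases, expecting about 2.5% per tail from error.

5. I'll compare baselines between visits, since a higher second one would suggest anticipation.

6. I'll plot raw scores by visit and model treatment order. An active-minus-sham difference that flips sign with order points to a visit effect.

Only if both baselines show near-chance increases and no mean rise will I call visit two uninformative about prevention. These expectations rest on one laboratory's mostly young, female volunteers, so I'd like to pilot both exposures.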